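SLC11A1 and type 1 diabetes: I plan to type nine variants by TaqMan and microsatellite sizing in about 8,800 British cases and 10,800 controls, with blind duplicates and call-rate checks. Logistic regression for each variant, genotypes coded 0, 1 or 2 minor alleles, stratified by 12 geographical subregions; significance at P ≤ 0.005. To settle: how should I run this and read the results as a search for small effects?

Let's follow the DNA from donor to genotype call. Its inherited sequence is unchanged by diabetes, transport or waiting in a freezer, so we still measure the state we care about. Degradation could cause allele dropout, particularly at a microsatellite, but it would need to differ between cases and controls to create an association. Duplicates and call rates cover much of this, provided we mix both groups on plates and check Hardy–Weinberg proportions in controls.

Inside a cell, two allele copies need not have twice the effect of one. Would that defeat our coding? A dominant effect still produces a strong trend, as does a recessive effect of a common allele, with some power lost. We could miss a rare recessive or purely heterozygous effect, but nothing here suggests either. A secondary genotype test with two degrees of freedom is enough to check.

Now we size the search. At a minor allele frequency of 30%, the standard error of the log odds ratio is roughly 0.022, giving about 80% power for an odds ratio of 1.08 at our threshold. At 5% frequency, we need roughly 1.2.

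We should run it as planned, with subregion as strata and any multiallelic microsatellite grouping fixed beforehand, reporting per-allele odds ratios and confidence intervals. The threshold keeps the overall false-positive risk across nine tests below 5%. A hit supports association with that variant or a linked one, pending replication, while a narrow null interval excludes all but very small per-allele effects at the variants typed.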